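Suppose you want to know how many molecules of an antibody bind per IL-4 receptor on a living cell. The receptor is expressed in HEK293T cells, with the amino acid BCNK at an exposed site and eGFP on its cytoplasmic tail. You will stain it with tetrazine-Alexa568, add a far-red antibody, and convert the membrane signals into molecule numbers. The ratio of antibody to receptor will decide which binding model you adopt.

The ratio depends on its denominator, and the dye count is not the receptor count. For one IL-4 receptor site with this dye and cell line, labeling runs quickly for 1-2 minutes and then slows more than tenfold. A five-minute stain marks about a fifth of the copies, which would inflate antibodies per receptor roughly fivefold. Solution kinetics will not predict this shortfall. Extra dye, time or warmth brings diminishing returns, and higher doses can harm cells. Results differ between laboratories, so measure the labeled fraction in your own system.

1. Chill the cells and stain with 1.6 µM dye for 5 minutes on ice. Include cells without BCNK for background.
2. React 100 nM dye with a 500-fold excess of BCNK for 30 minutes to relieve quenching by tetrazine. Measure the brightness per molecule of this product and of eGFP in solution by fluorescence correlation spectroscopy, at your imaging settings.
3. Image 15-40 cells. Divide each channel's background-corrected membrane photon count rate by its fluorophore's brightness to obtain molecule numbers.
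4. Calculate the fraction as f = dye number ÷ (eGFP number ÷ 0.8). The 0.8 allows for dark eGFP.
5. Confirm that a saturating, fully labeled 1:1 ligand reads 100% on receptor lacking BCNK, because overcounted eGFP looks like poor labeling.
6. Compare f after 2, 5 and 30 minutes of staining. This reveals a shortfall but not its cause.

The calibration is reproducible, although it has not been compared directly with calculated yields. Because yield varies with site and ligand binding, measure f for the site and state in which you stain.

If f approaches 100% in healthy cells, use the shortest sufficient stain with little or no correction. If it slows far below that, fix the dose, timing, cell density and washes, and choose your binding model from antibodies per receptor = antibody number × f ÷ dye number.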